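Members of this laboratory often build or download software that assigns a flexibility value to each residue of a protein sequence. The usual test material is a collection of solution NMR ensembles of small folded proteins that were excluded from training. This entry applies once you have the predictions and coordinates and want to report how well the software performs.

1. Superpose models over sliding ten-residue windows and average each residue's RMSDs, so that rigid-body movement does not count.
2. Convert sequence-predicted secondary structure to helix 1, strand 2 and coil 3. This represents what loop recognition earns unaided, which controlling for disorder leaves untouched.
3. Compute per-protein Spearman correlations with RMSD for your software, this rule, a disorder predictor and DynaMine (1−S²). Average tied ranks, because the rule has only three values.
4. **Require your software to beat the rule.** Report both medians, the median paired difference and a Wilcoxon signed-rank test. Any loop finder correlates positively, and a slightly higher median may be luck.
5. Score CABSflex likewise from one model per protein, because even structure-based simulation reaches only about 0.7. Give the fractions attaining 0.6 and 0.7. These guides are uncertain for long or mostly disordered chains, so rely on your own run there.
6. Review proteins individually, since disulfides or cofactors may explain negative scores, and complementary methods may combine well.
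7. Restrict claims to ranking ensemble variability, because amplitudes and timescales need other measurements.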